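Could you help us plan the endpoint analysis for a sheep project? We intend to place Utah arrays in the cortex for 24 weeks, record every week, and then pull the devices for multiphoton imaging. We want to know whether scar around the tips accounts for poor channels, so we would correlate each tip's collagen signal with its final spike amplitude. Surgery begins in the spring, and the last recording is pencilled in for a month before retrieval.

Photograph the cortical vessels before every insertion, and try to match them to vessels on the retrieved array before treating any collagen as scar. In people, Utah arrays can come out with native pia over their tips. Both tissues contain fibrillar collagen, so your correlation could attribute poor channels to fibrosis when the covering includes normal membrane. How dependable matching is in sheep remains to be established, so start with this procedure and its built-in check.

1. At surgery, take a sharp picture of the exposed surface, and record the array's position and orientation.
2. Move the last recording to just before retrieval, ahead of any surgery on the pedestal. A month's gap would leave you unable to judge when pia reached the tips.
3. Fix each array with its tissue attached. Keep specimens whose fixation is delayed, because their vessels may still be traceable.
4. Collect second-harmonic images from the side and toward the tips, exciting at 920 nm and detecting at approximately 460 nm, with a tile overlap of 10%.
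5. Trace the vessels, and overlay the tracing and electrode grid on the surgical picture. As a check, have someone choose the matching site from several unlabelled pictures. Accept the match only if the correct site stands out.
6. Plot the full spike amplitude history of the electrodes in each matched patch. Large spikes are evidence against failed penetration, and their survival to the final day supports pia shifting on withdrawal. If they decline, leave the timing undecided, since the array could have backed out in the living animal.

A convincing match indicates pia but allows for scar alongside it, and a covering without vessels could still be pia. Analyse channel quality in three groups: bare tips, tips with pia-containing tissue, and tips with collagen-rich adherent tissue whose origin is undetermined.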